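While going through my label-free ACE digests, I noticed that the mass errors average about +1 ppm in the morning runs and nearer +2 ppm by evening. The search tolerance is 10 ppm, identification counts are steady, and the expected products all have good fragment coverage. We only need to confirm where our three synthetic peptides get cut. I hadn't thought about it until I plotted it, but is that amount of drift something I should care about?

No, that drift is normal and won't affect your cleavage assignments. A shift of 1 ppm over a day commonly reflects small temperature changes, and +2 ppm sits comfortably inside your 10 ppm window. With steady identifications and good fragment coverage, there is no reason to rerun or reprocess anything.

Go ahead and assign the cuts from the product masses and fragment spectra, checking that the products are absent or much weaker without enzyme. Moving a cleavage site by one residue changes the product mass by at least 57 Da, whereas 2 ppm on a 1,000 Da peptide is only 0.002 Da.

Keep to your usual calibration schedule, and recalibrate sooner if the average error approaches 5 ppm.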